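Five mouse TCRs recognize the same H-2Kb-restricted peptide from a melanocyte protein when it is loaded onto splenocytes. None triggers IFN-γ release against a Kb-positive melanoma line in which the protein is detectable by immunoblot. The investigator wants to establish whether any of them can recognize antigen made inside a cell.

Roughly, displayed epitope equals antigen supply multiplied by presentation efficiency, which depends on both epitope and cell. Activation requires that product to exceed the receptor's threshold. Silence therefore cannot distinguish scarce antigen, inefficient presentation and a poor receptor, while peptide loading bypasses processing.

It follows that both factors need varying. Express the full-length protein at low and high levels in two unrelated Kb-positive lines, include antigen-negative counterparts, and measure cytokine and killing. Eliminate nonresponders only on targets that another of the five recognizes specifically. This extrapolates from limited HBV evidence, so let the panel test it.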